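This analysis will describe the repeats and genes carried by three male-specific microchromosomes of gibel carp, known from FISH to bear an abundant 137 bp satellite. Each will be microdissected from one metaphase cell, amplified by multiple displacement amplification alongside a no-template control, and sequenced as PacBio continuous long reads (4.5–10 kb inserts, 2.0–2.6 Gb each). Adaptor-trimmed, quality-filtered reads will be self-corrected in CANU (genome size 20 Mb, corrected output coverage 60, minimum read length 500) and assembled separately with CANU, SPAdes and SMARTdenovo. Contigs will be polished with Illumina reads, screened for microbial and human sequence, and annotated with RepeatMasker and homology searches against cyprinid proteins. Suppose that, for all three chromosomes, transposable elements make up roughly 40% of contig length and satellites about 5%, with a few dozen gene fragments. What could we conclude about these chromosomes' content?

Let's imagine that we report transposon-rich, satellite-poor chromosomes and turn out to be wrong, despite a clean blank and well-polished contigs. Those checks address contamination and base accuracy. Neither sees sequence that never reached the contigs, so we work backwards through where it could disappear.

Assembly is the clearest place. A 10 kb read holds only about 70 copies of a 137 bp monomer, and arrays that are bright by FISH can run for hundreds of kilobases or more. Reads inside them have no unique anchor, so arrays collapse or remain unassembled, while dispersed transposons with unique flanks survive much better. Correction adds another filter. Our settings select about 1.2 Gb from 2.0–2.6 Gb, favouring long, well-supported reads, and highly repetitive reads can overlap poorly when frequent k-mers are down-weighted. Three assemblers could agree simply because they share these limitations.

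How large could this be? As a rough illustration, a 20 Mb chromosome with 8 Mb of satellite is 40% satellite. If we assemble 6 Mb of other sequence and only 0.3 Mb of satellite, we report about 5%. Losses on that scale are quite plausible for long arrays and could reverse the ranking of repeat classes.

Further back, multiple displacement amplification of a single chromosome is very uneven, dropping some regions and making chimeras. That distorts even raw-read proportions and can fragment or omit genes. Similar results for all three chromosomes would not exclude a shared bias.

We could therefore conclude that these chromosomes carry the identified transposon families, satellites and gene-like fragments, but 40% and 5% describe only the contigs. Satellite content is probably substantially underestimated, and the gene list is incomplete. We should measure satellite content in uncorrected reads with an error-tolerant search against concatenated monomers, then compare it with corrected reads and contigs. For actual abundance, we need calibrated FISH, supported by unamplified male and female sequencing, and we should confirm important genes by PCR or FISH.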